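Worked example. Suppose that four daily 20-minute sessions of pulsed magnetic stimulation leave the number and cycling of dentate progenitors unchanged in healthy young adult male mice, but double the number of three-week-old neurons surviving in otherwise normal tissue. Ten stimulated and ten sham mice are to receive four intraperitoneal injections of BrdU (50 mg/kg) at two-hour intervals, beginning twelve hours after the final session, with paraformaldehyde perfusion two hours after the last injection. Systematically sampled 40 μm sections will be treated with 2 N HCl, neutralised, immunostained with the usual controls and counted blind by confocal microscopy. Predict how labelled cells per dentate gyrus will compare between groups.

Let's draw the timeline. We inject at 12, 14, 16 and 18 hours after the last session and perfuse at 20 hours. BrdU therefore marks cells in S phase during an eight-hour window, plus any daughters they have just produced. That count depends on progenitor number and cycling, and we are told that both are unchanged.

Could the survival effect leak into our count? The three-week-old neurons left the cell cycle long before we injected, so they take no label through replication. Repair synthesis incorporates far too little BrdU to add appreciable numbers at this dose in normal tissue. Our labelled cells are at most eight hours past labelling, so there is also very little time for differences in their survival to accumulate.

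Could stimulation change BrdU delivery, perhaps through blood flow or barrier permeability? It would have to push many nuclei across the detection threshold. We start twelve hours after stimulation, and four doses should label most S-phase cells clearly in both groups, so that is unlikely.

We predict about the same number of labelled cells per dentate gyrus in both groups, a stimulated-to-sham ratio near one. To see the doubled survival, we would need to label a cohort and count BrdU/NeuN double-positive cells about three weeks later.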